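An ecologist might reasonably suppose that two soils, wetted to the same fraction of capacity, are equally moist to an earthworm. Yet the customary fraction suits artificial soil, and natural soils lock more water away in fine pores. They must be matched by suction, which governs the water available.

A convenient stand-in, carried beyond the material it was chosen for, can thus report sameness where there is a difference.

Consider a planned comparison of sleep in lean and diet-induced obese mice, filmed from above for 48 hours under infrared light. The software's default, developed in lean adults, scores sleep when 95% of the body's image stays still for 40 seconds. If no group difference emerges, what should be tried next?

Stillness is another such stand-in, with lean mice as its artificial soil. If obese bodies register differently on camera, their sleep could be scored too close to lean values and a real effect dismissed. Beam-break scoring can erase their excess sleep in just this fashion, at cutoffs of 20, 30, 40 and 50 seconds, for reasons still uncertain. Whether video does so needs checking.

The next step is therefore to record EEG/EMG while filming, meanwhile reporting the video results as movement. Calculate video sleep minus EEG sleep for every mouse, in light and darkness separately. Trust the camera only if the groups' mean errors differ by much less than the expected effect, roughly one to two hours daily, and test any retuned threshold on fresh animals.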